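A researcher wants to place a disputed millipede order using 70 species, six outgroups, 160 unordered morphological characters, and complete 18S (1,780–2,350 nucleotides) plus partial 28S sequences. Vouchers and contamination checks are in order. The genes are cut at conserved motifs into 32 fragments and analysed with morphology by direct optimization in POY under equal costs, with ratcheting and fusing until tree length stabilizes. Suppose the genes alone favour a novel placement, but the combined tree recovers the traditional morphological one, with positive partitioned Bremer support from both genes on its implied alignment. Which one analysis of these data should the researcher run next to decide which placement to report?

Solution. The result to explain is that two genes prefer one placement alone yet appear to support another in combination. This can be real hidden support, where morphology settles other branches and allows a shared molecular signal to emerge. Accepting that reading requires the gene support to be more than a product of the procedure.

Contamination and misidentification have been checked. An inadequate search is possible, but ratcheting and fusing to a stable length is reasonable for this many taxa. Cutting at conserved motifs is also unlikely to be responsible, since those are the positions where homology is safest.

The difficulty lies between the motifs. The 18S sequences differ by up to 570 nucleotides, so their expansion regions admit many alignments of similar cost. Direct optimization chooses homologies to suit the tree, and morphology helped choose this tree. Its implied alignment therefore carries morphology's influence. Scoring rival trees on those frozen columns denies them their own best alignments, which can give both genes positive Bremer values even if neither independently favours the traditional placement.

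The novel placement is not thereby vindicated. Equal costs charge a long insertion as many events, so species can group by similar expansion length. Repeating POY across cost schemes would measure stability, but would also shift the weight of molecules against morphology while still fitting homologies to each tree. Reoptimizing the sequences on constrained trees would correct the Bremer comparison, yet leave the length problem intact.

The researcher should therefore rerun the combined analysis on a fixed alignment guided by rRNA secondary structure, built without reference to either placement, with unalignable regions excluded and partitioned support recalculated. If the traditional placement persists with positive gene support, it should be reported. If the novel one wins, it should be reported instead, and if the partitions still conflict or support vanishes, the position is unresolved. The present support is very likely inflated, although the traditional placement itself may still prove correct.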